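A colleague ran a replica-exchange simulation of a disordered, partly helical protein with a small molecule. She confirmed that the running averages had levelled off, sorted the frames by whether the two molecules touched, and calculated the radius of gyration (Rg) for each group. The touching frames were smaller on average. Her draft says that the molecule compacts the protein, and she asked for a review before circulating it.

The draft needs a simulation of the protein alone before it can make that claim. Unbound frames can be roughly 1 Å more expanded than a true ligand-free (apo) ensemble despite flat running averages, which could explain her whole effect. One proposed cause is that the ligand captures compact conformations, leaving an extended, less well sampled remainder. The evidence is limited, and the offset's size and direction may vary, so she should measure it herself.

1. Run the apo protein with the same force field, box and temperature ladder, for a comparable time. Until then, describe only how the two groups differ and leave the ligand's effect undetermined.

2. Using the unscaled replica, label frames bound if any protein heavy atom is within about 6 Å of a ligand heavy atom.

3. Calculate ΔRg = Rg(bound) − Rg(apo), with uncertainty √(σ_bound² + σ_apo²) from blocking. Compare all frames with apo for the net effect at this concentration. A difference within error means no detectable change in mean size.

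4. Report Rg(unbound) − Rg(apo). At full equilibrium in a large box it should vanish, so a mismatch suggests limited sampling or residual perturbation. If it rivals her original gap, that gap is no evidence of compaction. Independent repeats will show whether it persists.

5. Calculate helicity as Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, where x is the window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for the apo and bound ensembles.

6. Define a compact helical state, with the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Compare its populations with errors, and vary both thresholds.

The last two steps matter even if ΔRg is zero, because this state can gain population without moving the mean. Any shift remains a force-field prediction until tested experimentally.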